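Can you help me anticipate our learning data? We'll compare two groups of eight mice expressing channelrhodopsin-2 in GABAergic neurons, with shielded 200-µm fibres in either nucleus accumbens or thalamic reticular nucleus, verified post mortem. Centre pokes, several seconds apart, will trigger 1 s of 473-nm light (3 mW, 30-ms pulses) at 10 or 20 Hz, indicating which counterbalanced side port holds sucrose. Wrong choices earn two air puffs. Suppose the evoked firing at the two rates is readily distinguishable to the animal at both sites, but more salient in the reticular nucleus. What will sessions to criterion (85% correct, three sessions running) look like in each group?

Learning speed here depends on how easily the two cues are told apart and how strongly they command attention. Both sites supply a usable cue by assumption, and greater salience generally speeds its association with the correct response.

One possible complication is heating, since 20 Hz delivers twice the energy of 10 Hz. The duty cycles are 30% and 60%, giving average powers of 0.9 and 1.8 mW for just one second. A rough estimate of the warming is a few tenths of a degree at most, largely dissipating between trials. To drive learning, the still smaller difference between rates would have to rival direct channelrhodopsin activation, which is implausible. Shielding likewise makes visible light an unlikely cue.

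Accumbens stimulation could also be rewarding in itself, encouraging centre pokes at the expense of careful choices. However, light is delivered before the choice on every trial, so it rewards neither side selectively, while sucrose and air puffs still depend on accuracy. It would have to displace interest in sucrose to prevent learning. With brief, spaced trains, a change in trial rate is more likely, so trials to criterion are worth recording too.

Both groups should therefore rise from chance to criterion, with the reticular nucleus group probably needing fewer sessions. The gap is likely to be modest, with overlap between animals, because both cues are readily distinguishable and every mouse must learn the same rule and complete three qualifying sessions. Final accuracy should be similarly high. Absolute counts depend on shaping and trials per session, but roughly one to a few weeks of daily training is plausible.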